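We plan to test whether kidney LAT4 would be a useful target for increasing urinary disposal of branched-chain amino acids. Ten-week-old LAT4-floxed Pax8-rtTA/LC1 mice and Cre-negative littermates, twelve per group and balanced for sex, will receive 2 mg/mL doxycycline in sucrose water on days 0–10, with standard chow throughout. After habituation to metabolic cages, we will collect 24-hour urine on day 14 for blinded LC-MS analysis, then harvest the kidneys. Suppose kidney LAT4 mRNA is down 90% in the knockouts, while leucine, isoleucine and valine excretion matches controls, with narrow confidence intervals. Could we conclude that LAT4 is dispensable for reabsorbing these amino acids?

The inference requires that the knockout tubules lacked LAT4 during the collection and that a reabsorption defect would have appeared in the urine. Doxycycline, sucrose and cage stress are shared by both groups, so they are unlikely to conceal a genotype effect, and the narrow intervals dispose of poor precision.

The knockout could itself lower plasma amino acids or filtration, giving equal excretion from a smaller filtered load. However, about 99% of filtered branched-chain amino acids are normally reabsorbed. A fall to 95% would raise excretion roughly fivefold, and hiding that would require an implausible drop in load. Compensation by other basolateral transporters is possible, but normal reabsorption through another route would still mean that LAT4 is dispensable under these conditions.

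The remaining issue is whether LAT4 was actually absent. A 90% fall in whole-kidney mRNA indicates efficient recombination, but deleting a gene does not remove protein already in the membrane. Collection comes fourteen days after induction begins and only four after it ends, and the half-life of LAT4 in these tubules is not given. For illustration, if synthesis stopped around day 4, a two-day half-life would leave about 3% of the protein, whereas a ten-day half-life would leave half. Adult tubular cells divide too slowly to dilute it appreciably, and with spare transport capacity, half could well sustain normal reabsorption. The same mRNA and urine results could therefore arise whether LAT4 is unnecessary or necessary and still present.

Dispensability cannot yet be concluded, because residual protein leaves a real risk of discarding a useful target on a false negative. The harvested kidneys should be examined for basolateral LAT4 by immunostaining with a validated antibody, alongside the controls. If it is essentially gone, the conclusion holds for adult mice on standard chow. If substantial protein remains, the collection needs repeating in a cohort given longer after induction.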